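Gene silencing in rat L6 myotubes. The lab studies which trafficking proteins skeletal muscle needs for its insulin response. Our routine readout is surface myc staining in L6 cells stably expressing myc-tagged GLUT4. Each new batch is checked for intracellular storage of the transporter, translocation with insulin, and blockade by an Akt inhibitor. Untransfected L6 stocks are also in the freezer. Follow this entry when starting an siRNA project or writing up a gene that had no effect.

The batch checks do not test sensitivity to gene depletion. A reporter can pass them while missing most knockdown effects on native GLUT4. Direct evidence is limited to one adipocyte construct, so establish how ours behaves.

1. Set up a native readout in parental myotubes using plasma membrane fractionation and GLUT4 blotting, supported by glucose uptake. Antibodies such as LM048 are unsuitable for surface staining in L6. Confirm the band by GLUT4 knockdown, since native expression is low.
2. Transfect both differentiated lines together with non-targeting siRNA and siRNAs against about ten regulators. Start from Rab10, Stx16, Trarg1, Stx6 and Vps45, replacing any that are absent or inactive in muscle, because the comparison needs real parental effects. Akt1/2 depletion can be silent and Tbc1d4 depletion can act unexpectedly, so rely on neither.
3. Verify matching depletion, or unequal transfection could masquerade as reporter failure.
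4. Apply zero, submaximal and 100 nM insulin for 20 minutes. Titrate the middle dose, as the adipocyte range of 0.5–1 nM may not transfer. Buffer with bicarbonate, because HEPES alone can reduce sensitivity.
5. Measure membrane GLUT4 in parental cells, surface myc in reporter cells, and surface transferrin receptor in both. The receptor shows whether the lines otherwise respond alike. Keep total GLUT4 as a separate measurement, since ratios can mask its loss.
6. Express each result as knockdown / non-targeting for that line, cargo and dose. Fit reporter-line response = intercept + slope × parental response, which tests agreement over the whole panel.
7. Approve the reporter when its slope approaches one and replicate noise explains the scatter. When only the receptor agrees, use the native readout, because rescaling cannot restore missed effects. When neither agrees, troubleshoot transfection and noise.
8. Confirm important negatives in parental myotubes. Until then, write only that the reporter was unaffected.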